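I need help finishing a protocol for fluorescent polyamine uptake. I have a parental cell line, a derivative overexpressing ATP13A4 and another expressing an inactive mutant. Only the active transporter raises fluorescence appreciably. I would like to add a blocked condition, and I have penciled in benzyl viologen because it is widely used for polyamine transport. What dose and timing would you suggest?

Make your main blocker methylglyoxal bis(guanylhydrazone), known as MGBG, which competes with polyamines for uptake. Benzyl viologen's effect on native transport in one line does not predict its effect in an ATP13A4 overexpresser, where it may do nothing.

Apply 10 µM MGBG or vehicle to each line 30 minutes before a two-hour incubation with 1 µM labeled polyamine. Wash, confirm viability and look for a reduction confined to the active-transporter cells. Few cell backgrounds have been examined, so pilot benzyl viologen alongside it at 1 mM for 90 minutes.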